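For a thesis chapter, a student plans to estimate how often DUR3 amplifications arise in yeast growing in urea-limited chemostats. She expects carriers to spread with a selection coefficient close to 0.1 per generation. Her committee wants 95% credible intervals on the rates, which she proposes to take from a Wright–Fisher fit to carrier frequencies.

An interval inherits its model's error. On simulated chemostat sweeps this strong, Wright–Fisher rates land three- to fivefold high, with credible regions missing the truth.

Begin instead from urea, S, which sets division: g = rS/(S + k), with maximum r and half-saturation k. Dilution D removes cells, so dx/dt = x(g − D). Feed S₀ and yield Y then give dS/dt = D(S₀ − S) − Σxg/Y.

She should simulate ancestors, carriers and other beneficial mutants with Poisson divisions, washouts and mutations, and take her intervals from neural posterior estimation on that simulator.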